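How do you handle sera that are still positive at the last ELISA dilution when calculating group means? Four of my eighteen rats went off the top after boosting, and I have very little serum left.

Treat those four as right-censored, meaning that you only know their titers are at least the last dilution. Dropping them or entering that dilution as the true value biases the mean downward.

I'd rerun them, because it takes almost no serum. Put 2 microliters into 198 microliters of blocking buffer, dilute onward to two steps below your previous last dilution, and run eight threefold steps in duplicate. Include two sera that titrated properly to link the runs, and keep the coating, development time and cutoff the same. Then calculate geometric means with confidence intervals from the log titers.

If you can't rerun them, these are the options, in my order of preference:

1. Fit a censored (Tobit) model to the log titers, which uses the lower bounds properly. It becomes unreliable if most of one group is censored.
2. Reanalyze every rat's existing curve at a higher OD cutoff, or as a midpoint titer, provided all the relevant curves cross that level.
3. Report medians and use a rank test with the four tied at the top. The median is unaffected if fewer than half of a group are censored.
4. Assign the last dilution and explicitly label the geometric mean as a lower bound.

Plot individual rats, with any remaining censored values as open symbols on a line marking the assay limit.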